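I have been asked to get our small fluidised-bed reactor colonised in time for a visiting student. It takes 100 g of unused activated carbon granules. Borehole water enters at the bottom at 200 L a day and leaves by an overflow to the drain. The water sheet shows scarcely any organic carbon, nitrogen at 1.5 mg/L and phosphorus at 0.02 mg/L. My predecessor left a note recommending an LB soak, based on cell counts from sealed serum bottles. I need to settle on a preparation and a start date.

Before trusting that note, I need to know how much water each gram actually encounters. In a bottle it gets a small, fixed volume, so sugar-fed cells soon lack minerals and LB wins. My reactor has no return loop, so the supply keeps accumulating.

Concentration × flow × time ÷ dry mass gives me 24 mg nitrogen and 0.32 mg phosphorus per gram over eight days. For 10 mg of substrate carbon, the molar 100:10:1 rule for C:N:P asks for about 1.2 mg nitrogen and 0.26 mg phosphorus. Phosphorus is close, but the rule assumes everything is eaten and probably asks too much. Had I been far below it, I would have needed more flow.

That points me to sucrose, which holds firmly to the granules and could give several times the biofilm of LB. I will not swap in glucose, since I could lose about half to desorption, or acetate, which binds badly.

I will shake the 100 g in 5 L of sterile 0.48 g/L sucrose for 24 hours at room temperature. Multiplying the drop in dissolved organic carbon concentration by 5 L and dividing by 100 g should show about 10 mg taken up per gram. After a brief rinse, I will load the reactor and let the borehole water seed it.

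I will start the flow about eight days before the student needs the material. That timing is approximate, but starting two months early would forfeit the gain. I should also explain that this will be a young community with little diversity.

My expectation rests on limited evidence from packed beds, and fluidisation adds abrasion. I will therefore run small LB and unloaded beds at the same flow per gram. Every sample will get identical sonication, because recovery is incomplete, and I will compare flow cytometry counts per dry gram.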